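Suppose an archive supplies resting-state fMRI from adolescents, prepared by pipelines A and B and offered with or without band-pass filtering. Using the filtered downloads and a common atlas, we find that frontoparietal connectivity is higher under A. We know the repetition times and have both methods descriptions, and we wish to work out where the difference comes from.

Write each subject's connectivity as z = arctanh(r) = s + p + fF, for subject effect s, pipeline effect p and filter effect f. F equals one if filtering actually ran, and zero otherwise. The gap is therefore Δp + fΔF.

Ranking documented steps assumes ΔF = 0, which labels cannot guarantee: ABIDE's "filtered" NIAK series have F = 0. So determine F from the data. Subtract each pipeline's variants to expose duplicates, then check spectra for attenuation above the upper cutoff. Filtering all unfiltered series identically forces ΔF = 0. The surviving gap estimates Δp, and the change estimates the mismatch's contribution.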